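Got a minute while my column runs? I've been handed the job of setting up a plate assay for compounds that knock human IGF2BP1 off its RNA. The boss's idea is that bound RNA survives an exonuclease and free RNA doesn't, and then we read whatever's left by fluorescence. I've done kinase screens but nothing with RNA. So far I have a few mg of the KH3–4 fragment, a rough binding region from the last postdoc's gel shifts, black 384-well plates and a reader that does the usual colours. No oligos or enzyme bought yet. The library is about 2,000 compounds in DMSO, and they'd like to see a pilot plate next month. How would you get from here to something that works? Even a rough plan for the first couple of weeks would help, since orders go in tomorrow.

I'd screen by fluorescence polarization if your reader has polarizers, and confirm hits by protection. In a nuclease screen, enzyme inhibitors hide real hits and quenchers can mimic them.

Tomorrow, order the postdoc's region with a 5′ fluorescein, an unlabelled copy and a labelled binding mutant. KH3–4 recognizes two spaced elements, so trim cautiously, and add the published beta-actin zipcode fragment as insurance. Get RNase R, RiboGreen and an unlabelled version with a 15-nt unstructured 3′ tail too.

In week one, titrate protein from 1 nM to 5 µM against 5 nM probe in 20 µl of 20 mM HEPES pH 7.5, 100 mM KCl, 0.5 mM MgCl₂, 1 mM DTT and 0.01% Tween-20. Use RNase-free reagents, and check on a urea gel that the protein alone leaves RNA intact.

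In week two, choose protein giving 70% binding, check tolerance to 1% DMSO, and run half a plate with excess unlabelled competitor. With Z′ above 0.5, pilot at 10–20 µM compound, flagging wells with abnormal total fluorescence. The library fits on seven plates.

Without polarizers, use your boss's design. Prebind about 25 nM tailed RNA with protein and compound, add the least RNase R that clears free RNA in 30 minutes, then stop with EDTA and read with RiboGreen. Retest hits on RNA alone to catch dye interference.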